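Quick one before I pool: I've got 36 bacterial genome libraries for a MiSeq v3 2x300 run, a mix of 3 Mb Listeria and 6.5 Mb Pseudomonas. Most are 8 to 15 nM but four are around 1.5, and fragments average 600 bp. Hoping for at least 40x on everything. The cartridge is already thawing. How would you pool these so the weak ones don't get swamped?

Pool by moles in proportion to genome size, and add the four weak libraries undiluted. Assuming an even species split, a 13 Gb run gives about 75x raw coverage, leaving room for trimming, read overlap and uneven pooling.

1. Dilute the 32 strong libraries to 5 nM in 10 mM Tris, pH 8.5.
2. Pool 2 µl of each strong Listeria (10 fmol) and 4.4 µl of each strong Pseudomonas (22 fmol).
3. Add 6.7 µl of each weak Listeria and 14.7 µl of each weak Pseudomonas, which gives them the same shares.
4. Mix and check by Qubit. Expect about 4 nM, or 1.6 ng/µl if your 600 bp includes adapters.
5. Denature 5 µl of pool with 5 µl of fresh 0.2 N NaOH for five minutes at room temperature, then add 990 µl of chilled HT1 to give about 20 pM.
6. Dilute to your usual loading concentration. Without a previous run to go on, I'd use 12 pM, which is 360 µl plus 240 µl of HT1. Replace 6 µl with denatured 20 pM PhiX and load 600 µl.

If a weak library is short on volume, halve all the volumes, since you only need 5 µl of pool. If most of the libraries are Pseudomonas, raw coverage falls towards 55x, so I'd give the weak four about 25% extra as insurance.

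Should the pool read nearer 2 nM, the same denaturation gives 10 pM, which you can load undiluted for somewhat less yield. Below that, concentrate it with a 1x bead cleanup rather than adding more denatured mix, because extra NaOH inhibits clustering.

Before combining anything, check for duplicate index pairs and look at the weak libraries' traces, if you have them. Adapter dimer at around 120 to 150 bp clusters preferentially, so remove any with a 0.8x cleanup of the pool and requantify. The thawed cartridge will be fine at 4°C meanwhile.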